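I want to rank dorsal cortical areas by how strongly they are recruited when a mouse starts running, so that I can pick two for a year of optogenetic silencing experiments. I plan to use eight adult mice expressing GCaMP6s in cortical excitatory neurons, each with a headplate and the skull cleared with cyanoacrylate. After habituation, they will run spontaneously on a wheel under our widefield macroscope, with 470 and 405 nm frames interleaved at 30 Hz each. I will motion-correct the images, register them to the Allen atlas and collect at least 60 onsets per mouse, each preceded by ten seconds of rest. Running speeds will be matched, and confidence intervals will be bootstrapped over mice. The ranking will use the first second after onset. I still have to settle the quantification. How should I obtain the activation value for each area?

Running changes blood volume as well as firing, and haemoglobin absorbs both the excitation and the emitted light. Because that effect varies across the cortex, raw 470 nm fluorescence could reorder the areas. What would these maps show if the fluorophore could not sense calcium at all? Through intact skull, any vessel that narrows as the mouse starts moving would let more light pass, so even a rise within the first second might be vascular. The 405 nm channel may not cancel it, because haemoglobin absorption and tissue penetration differ between the wavelengths. Such an error would repeat in all eight mice and survive the bootstrap, and I could spend a year silencing areas chosen for their blood vessels.

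I will therefore image a second group expressing GFP in cortical excitatory neurons, matched for skull preparation, optics and running speed. In both groups, I will apply the same 405 nm correction and take each area's mean ΔF/F over the first second, relative to the preceding rest. Whatever remains in the GFP mice estimates the artifact. I will rank on GCaMP minus GFP, with intervals bootstrapped over mice, and take forward the top two that clearly exceed the control. The subtraction is only approximate, so I will treat close ranks as ties.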